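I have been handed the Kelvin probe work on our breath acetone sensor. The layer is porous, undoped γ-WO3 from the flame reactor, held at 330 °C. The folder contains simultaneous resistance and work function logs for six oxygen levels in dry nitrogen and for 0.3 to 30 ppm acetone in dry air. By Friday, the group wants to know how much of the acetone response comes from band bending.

My instinct is to make the oxygen run my standard for pure band bending. On this material, however, resistance R and work function φ can be related non-monotonically even in dry gas. Oxygen may adsorb as molecules, changing surface dipoles without a matching resistance change. The evidence is thin, so I need to look at our own film.

After confirming that the rig behaves with SnO2, I will plot R and φ separately against oxygen. Both must rise reversibly, with ln R linear in φ. Otherwise I will show the points unfitted, because any slope would depend on which ones I picked.

The acetone run, at constant oxygen, may still be log-linear and would then be my better guide. I will fit it alone to ln(R/R_air) = Δφ/(mkT), with kT = 52 meV. A line with m near one is consistent with depletion control, while m far below one suggests that band bending is insufficient.

A proportional dipole contribution could hide in that slope. Without a validated reference, Friday's answer will be a range.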